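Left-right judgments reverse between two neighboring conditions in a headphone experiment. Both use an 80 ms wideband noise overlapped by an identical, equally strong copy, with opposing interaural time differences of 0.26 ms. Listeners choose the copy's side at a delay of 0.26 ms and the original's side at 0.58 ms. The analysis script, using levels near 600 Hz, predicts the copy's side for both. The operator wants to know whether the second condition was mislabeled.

Do not relabel anything yet, because correct stimuli should produce this reversal.

First, widen the level calculation to the full bandwidth. For frequency f, delay D and interaural difference T, the original's ear has gain 2|cos(πf(D+T))| and the copy's ear has 2|cos(πf(D−T))|. At 0.26 ms, the second expression stays at its maximum, so levels consistently draw the image toward the copy. At 0.58 ms, the stronger ear changes from band to band. Make the script predict the original's side for that pattern, despite the deep notch near 600 Hz.

Second, replace any long-term phase estimate with one emphasizing growing envelopes, when timing tends to indicate the original. In gammatone channels from 0.2 to 1.5 kHz, calculate z, the envelope derivative standardized during overlap. Weight each instantaneous interaural delay by 1/(1+exp(−z)) from one ear times that from the other, and pool about 100 noises. Look for a histogram leaning toward the original.

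This weighting is only a candidate mechanism. The exact reversal point is also poorly mapped, so test intermediate delays.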